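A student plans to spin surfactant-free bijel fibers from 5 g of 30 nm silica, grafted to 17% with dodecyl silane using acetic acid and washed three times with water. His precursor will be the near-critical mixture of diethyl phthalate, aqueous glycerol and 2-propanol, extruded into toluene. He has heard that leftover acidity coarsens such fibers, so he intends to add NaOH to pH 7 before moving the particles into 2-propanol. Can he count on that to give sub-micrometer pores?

Question 1. Will it work?

Yes. Three washes leave such silica near pH 3, and 17% grafting adjusted to pH 7 gives sub-micrometer pores in this system, with some aligned water cavities remaining.

Question 2. Why does base help?

The best bet is that the particles take more negative charge into the alcohol. Dried-film contact angles barely register the adjustment.

Question 3. Should he aim higher?

No. The pH 8 target belongs to 13% grafting, where it shrinks pores roughly tenfold. He should add 0.1 M NaOH to pH 7 in water, then transfer.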